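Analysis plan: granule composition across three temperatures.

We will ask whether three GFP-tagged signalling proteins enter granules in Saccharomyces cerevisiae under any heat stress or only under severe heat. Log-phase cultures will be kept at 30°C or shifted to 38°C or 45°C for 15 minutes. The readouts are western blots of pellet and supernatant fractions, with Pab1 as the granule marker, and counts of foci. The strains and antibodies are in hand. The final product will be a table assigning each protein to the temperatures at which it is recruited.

A native pellet contains only the associations that survive lysis. Severe heat makes sturdy granules, but proteins can escape from mild-heat foci during extraction, even while Pab1 pellets. A difference in stability would then enter our table as a difference in recruitment. We will therefore process native and crosslinked cells in parallel.

1. As stress ends, we will split every culture, including the 30°C control, and fix a small aliquot for imaging.
2. One half will be harvested immediately. The other will receive formaldehyde to 1%, stand in ice water for 1 hour, and be quenched with 0.1 M glycine before harvesting and washing.
3. Cells will be broken with glass beads at 4°C in 50 mM Tris-HCl pH 7.6, 50 mM NaCl, 5 mM MgCl2, 0.1% NP-40, 1 mM β-mercaptoethanol and EDTA-free protease inhibitors.
4. We will clear at 2,000 × g, save a total sample, and spin at 10,000 × g, each spin lasting 10 minutes at 4°C.
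5. Both fractions will be heated in sample buffer at 95°C for 20 minutes to reverse crosslinks, then blotted.
6. Each pellet-to-supernatant ratio will be divided by that of identically processed 30°C cells.

Native enrichment will be scored as stable association. Foci with enrichment only after fixation will be scored as probably labile association. No protein will be scored absent from native blots alone.

Because fixation can trap bystanders, Pyk1 must remain soluble. Otherwise we will reduce fixation and look for unbroken cells. A separate culture will receive 100 µg/ml cycloheximide 10 minutes before heating to test dependence on polysome disassembly. Colocalization with stress granule and P-body markers at each temperature will address granule identity.

Evidence for recovery by crosslinking is thin, and lability remains an unproven explanation, so we will treat these conditions as provisional and check the blots against our foci counts.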